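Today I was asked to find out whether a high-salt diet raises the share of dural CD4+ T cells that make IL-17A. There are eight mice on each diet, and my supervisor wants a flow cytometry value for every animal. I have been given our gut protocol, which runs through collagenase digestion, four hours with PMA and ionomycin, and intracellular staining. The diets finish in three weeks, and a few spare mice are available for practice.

A single dura holds very few T cells, so survival will decide how useful my percentages are. With the gut protocol I would be stimulating freshly digested cells, which in dura is reported to give substantially worse viability. I will therefore move digestion to after stimulation.

Each membrane will go whole into RPMI with 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A, for four hours at 37°C in 5% CO₂. Only then will it get 30 minutes at 37°C in 2.5 mg/mL collagenase D and 125 µg/mL DNase I, followed by filtering, washing and staining.

The counting error for a fraction p among n cells is √(p(1−p)/n). At 10% positive, that means three percentage points with 100 cells and one with 900, so cell loss could hide a modest diet effect.

The viability claim comes from one laboratory, without numbers. I will use the spare mice to try both orders, recording viability, absolute live CD4+ counts and signal above an intact dura given only brefeldin A.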